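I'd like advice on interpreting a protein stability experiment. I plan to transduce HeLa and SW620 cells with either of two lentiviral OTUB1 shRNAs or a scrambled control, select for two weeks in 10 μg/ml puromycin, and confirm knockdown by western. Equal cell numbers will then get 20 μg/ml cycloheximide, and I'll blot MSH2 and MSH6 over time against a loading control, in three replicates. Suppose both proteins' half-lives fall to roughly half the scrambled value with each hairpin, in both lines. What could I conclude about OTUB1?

Cycloheximide stops new protein synthesis, so the decline of each band, normalized to its own time zero, reports loss of existing protein. A halved half-life therefore means that degradation is roughly twice as fast, whatever the starting abundance. The scrambled cells share the transduction, puromycin selection and cycloheximide exposure, so those treatments do not explain the difference.

Any hairpin can silence unintended genes, so it is reasonable to ask whether something other than OTUB1 is responsible. Off-target silencing depends mainly on the hairpin's sequence, particularly its seed region, and two different hairpins will have largely different unintended targets. To mislead you here, each would have to hit some other regulator of MSH2 and MSH6 turnover, push it in the same direction by about the same amount, and do so in both cell lines. That is an unlikely coincidence when their shared, confirmed effect is loss of OTUB1. Rescue with an shRNA-resistant construct would add support, but the interpretation does not depend on it.

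The parallel behaviour of the two proteins also makes biological sense. They form the MutSα heterodimer, and MSH6 is unstable without MSH2, so protecting MSH2 alone could preserve both. The chase measures turnover without identifying the mechanism. OTUB1 can either cleave K48-linked ubiquitin chains or suppress their formation by inhibiting E2 enzymes, and it could also act through another protein. Ubiquitination assays and OTUB1 mutants would be the next step in separating those possibilities.

You could conclude that OTUB1 is needed for the normal stability of MSH2 and MSH6 in both HeLa and SW620 cells, and that depleting it roughly doubles the rate at which they are degraded.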